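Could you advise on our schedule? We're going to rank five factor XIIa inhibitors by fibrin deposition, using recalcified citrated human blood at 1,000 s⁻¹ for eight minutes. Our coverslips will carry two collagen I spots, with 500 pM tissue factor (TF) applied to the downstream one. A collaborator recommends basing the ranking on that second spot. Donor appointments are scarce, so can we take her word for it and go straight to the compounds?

No. Her advice is the right starting point, but the outcome isn't consistent among labs, and your whole ranking would rest on it.

In assays like yours, collagen by itself makes very little fibrin. Adding TF gives much more, and part of it still relies on factor XIIa. Inhibiting that enzyme with corn trypsin inhibitor (CTI) therefore has room to show an effect, and it prevents a greater amount of fibrin on the TF spot. The mechanism behind that larger effect is unproven, but you don't need it to proceed.

Set aside about three appointments. Fill two citrate tubes at each, one already containing CTI for a final 40 µg/mL, and run each tube twice. Work out untreated minus CTI-treated fibrin on each spot. You are looking for a bigger drop with TF, by more than your repeat runs vary.

If that fails to appear, reconsider the surface before using up compounds. Otherwise, add each candidate at collection, keep CTI as the benchmark, and rank all five by absolute fibrin reduction on collagen/TF.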